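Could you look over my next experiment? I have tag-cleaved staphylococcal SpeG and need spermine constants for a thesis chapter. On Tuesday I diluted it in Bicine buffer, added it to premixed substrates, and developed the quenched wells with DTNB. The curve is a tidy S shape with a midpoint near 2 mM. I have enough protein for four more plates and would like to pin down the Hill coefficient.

Use the next plate to test enzyme handling before refining that coefficient. Spermine also binds between SpeG subunits and may prime the protein. Enzyme added from plain buffer can look cooperative and about a thousandfold less efficient than primed enzyme.

1. Bring the protein to 100 µg/mL in buffer with 4 mM spermine, then to 40 nM monomer in buffer with 0.4 mM spermine.
2. Dilute twentyfold into twice each intended spermine concentration, covering up to 1.5 mM final. Add the 10 µM final carryover to your concentration axis.
3. Hold 50 µL portions until further waiting no longer alters the rate.
4. Start with 50 µL of 2 mM acetyl-CoA at 22°C. Quench within five minutes, cutting time or enzyme to keep consumption near 10%.
5. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) against spermine concentration S, with n free and then fixed at 1.

Expect a hyperbola with a midpoint in the tens of micromolar. Priming may not account for the entire difference, so include your original order of addition under matched conditions and report both.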